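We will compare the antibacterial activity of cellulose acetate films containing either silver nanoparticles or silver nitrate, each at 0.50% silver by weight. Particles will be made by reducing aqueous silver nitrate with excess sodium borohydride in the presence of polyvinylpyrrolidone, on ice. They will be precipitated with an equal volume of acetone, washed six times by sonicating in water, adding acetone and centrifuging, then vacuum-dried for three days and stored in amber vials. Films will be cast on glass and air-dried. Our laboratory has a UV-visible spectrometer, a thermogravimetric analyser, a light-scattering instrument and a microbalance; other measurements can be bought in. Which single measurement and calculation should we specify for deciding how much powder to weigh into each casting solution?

The powder will contain silver, bound polyvinylpyrrolidone, some water and perhaps sodium and boron salts. What we need is the silver fraction of that mixture as it is weighed. The recipe cannot supply it, because washing loses silver and polymer unequally. Light scattering gives size, and plasmon absorbance changes with aggregation, so neither will serve.

Thermogravimetry is tempting, since we could burn off the polymer and call the residue silver. Too cool a run would leave char, but heating further in air solves that. The mass then levels off, although a plateau only tells us that whatever remains is involatile. Sodium borate would remain too.

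Would six washes remove it? In plain water, I would expect so. Here, however, acetone is added before every spin, and borates dissolve poorly in acetone-rich mixtures. With generous volumes the salt should still wash away, but with small ones it could dissolve and reprecipitate each time, leaving the sixth pellet little cleaner than the second. We cannot tell which applies. Any carryover would be counted as silver, underdosing the particle films and making them look less active.

Drying worries me less. A few hours might leave solvent, but after three days further drying should change little, and remaining water is accounted for if we assay the powder as used. Slight surface oxidation does not remove silver, and nitric acid digestion should recover it along with the metal beneath the polymer.

I would therefore buy in total silver by ICP-OES on weighed, fully digested portions of the powder. If the measured silver mass fraction is w and the other dry film ingredients weigh M, add a powder mass of 0.005M/(w − 0.005), leaving solvent out of the calculation. For example, a powder containing 50% silver requires 10.1 mg per gram of other solids. Specify a chloride-free nitric acid digestion so that silver does not precipitate, and keep the mixed batch equally dry for assay and casting. I am unsure whether much borate will survive, but confident that this measurement gives the right loading either way.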